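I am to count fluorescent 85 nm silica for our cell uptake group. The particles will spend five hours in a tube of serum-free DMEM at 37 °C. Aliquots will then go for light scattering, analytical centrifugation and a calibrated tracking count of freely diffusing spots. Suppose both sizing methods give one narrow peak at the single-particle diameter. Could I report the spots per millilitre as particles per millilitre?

I would be equating objects with individuals, which gives too low a number whenever individuals travel joined together. Yeast that fail to separate after budding do this, passing through a cytometer as one event per cluster.

For that to mislead me, groups would have to form somewhere my sizing doesn't reach. In a serum-free uptake experiment they can: silica that looks fine in suspension gathers on membranes into lumps that saturate STED detectors and can't be segmented. That job needs serum, and images of the exposed cells.

But my tube contains no cells, and I am counting nothing on a surface. The sizing describes the very population being counted, at the same time point. Given those peaks, I'll take each spot as one particle and report the concentration in suspension as usual.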